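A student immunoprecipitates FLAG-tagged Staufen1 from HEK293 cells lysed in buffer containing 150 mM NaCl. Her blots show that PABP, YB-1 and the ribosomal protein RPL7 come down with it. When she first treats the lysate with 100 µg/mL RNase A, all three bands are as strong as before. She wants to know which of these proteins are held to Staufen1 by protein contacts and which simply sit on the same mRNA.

**Question 1. Do the unchanged bands show that the associations are independent of RNA?**

They do not. Some messenger ribonucleoprotein particles withstand even this much RNase A at 150 mM NaCl, apparently because tight packing shields their RNA. An uncut RNA bridge gives the same band as a protein contact. High salt can make that RNA accessible, so she must vary the salt during digestion itself. The evidence for this protection is narrow, and she needs to test it on her own bait.

**Question 2. What experiment should she run?**

She should lyse cells in 20 mM Tris pH 7.4, 150 mM NaCl, 1% Triton X-100 and protease inhibitors, pre-clear, and dispense six 900 µL portions. Pairs receive 3, 63 or 93 µL of 5 M NaCl, giving 150, 450 or 600 mM in a final 1 mL. One tube per pair gets RNase A to 100 µg/mL, and the other gets buffer.

All tubes are incubated alike. Thirty minutes at 25 °C is an unvalidated starting point, which she should adjust by measuring surviving RNA, since salt also changes enzyme activity. She then immunoprecipitates, washes identically, and blots for bait and partners in about four independent experiments.

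**Question 3. How should she read the blots?**

At each salt concentration, she calculates:

Retention = (partner/bait with RNase) ÷ (partner/bait without RNase).

She gives most weight to the highest concentration at which the undigested control keeps the partner. Retention near one at 150 mM that falls at high salt indicates a protected RNA bridge, whereas release at every concentration would indicate an accessible one. Loss with salt alone says nothing about RNA and calls for an intermediate concentration.

Retention throughout suggests a protein-mediated association, especially if another partner leaves in the same tube, but does not prove direct contact. Persistent PABP needs a check with RNase I because RNase A cuts poly(A) poorly.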